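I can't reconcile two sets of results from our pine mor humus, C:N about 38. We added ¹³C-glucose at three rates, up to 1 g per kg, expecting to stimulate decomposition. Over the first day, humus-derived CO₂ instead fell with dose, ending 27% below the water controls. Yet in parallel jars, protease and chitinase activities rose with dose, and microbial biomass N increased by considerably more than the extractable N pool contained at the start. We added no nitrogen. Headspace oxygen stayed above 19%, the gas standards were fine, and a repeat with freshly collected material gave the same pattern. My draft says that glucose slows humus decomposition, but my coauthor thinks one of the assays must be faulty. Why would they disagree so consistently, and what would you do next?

Both results are probably right, because they measure different things. Your microbes appear to be switching to glucose for energy while mining the humus for nitrogen. At a C:N of 38, more glucose means greater nitrogen demand, hence more protease and chitinase. The released amino acids and amino sugars can go into biomass without much of their carbon being respired, so humus-derived CO₂ can fall while organic nitrogen breakdown rises. The biomass N gain fits that, since it exceeds the initial extractable pool.

I'd change the draft to say that glucose reduced humus carbon mineralisation over the first day, alongside evidence of increased nitrogen acquisition. Slower decomposition overall goes beyond your data.

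Next, measure gross nitrogen mineralisation by ¹⁵N pool dilution alongside the CO₂, since uptake hides ammonium production. Mix 99 atom% ¹⁵NH₄Cl into parallel jars at about 3 mg N per kg for every dose and control. Extract with 1 M KCl at 0, 4 and 24 hours, and measure ammonium and its ¹⁵N. Pilot the highest dose, shortening the interval if ammonium runs out. If gross mineralisation rises while humus CO₂ falls, report the two as decoupled. That suggests faster breakdown, though microbial turnover or selective use of nitrogen-rich compounds could also explain it.

Separately, cross glucose with and without ammonium, at an added C:N of about 10, including water and nitrogen-only controls and four or five replicates. If mining is the explanation, nitrogen should weaken the enzyme response. Follow CO₂, enzymes and biomass at days 1, 3, 7, 14 and 28, since the suppression may reverse once the glucose is gone. Monitor pH, which ammonium can shift.

Your coauthor's best target is biomass N, if you used fumigation, because extraction efficiency can change in freshly growing cells. Check whether the raw nitrogen flush, before conversion, supports the gain. Enzyme assays also measure only potential activity, so for direct evidence, measure gross protein depolymerisation by ¹⁵N amino acid pool dilution.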